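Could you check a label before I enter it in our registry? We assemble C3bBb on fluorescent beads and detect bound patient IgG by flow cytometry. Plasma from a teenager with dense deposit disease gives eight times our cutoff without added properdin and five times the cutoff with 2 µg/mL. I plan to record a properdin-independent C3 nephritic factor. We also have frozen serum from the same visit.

Record the fluorescence values and leave the subtype undetermined. Antibodies that stabilize only without properdin often still bind at 2 µg/mL, which is below circulating levels, and using beads does not change that.

Mix the serum equally with normal serum and run hemolytic convertase time courses with and without properdin blockade. Score each after its control returns to background, against its own healthy-donor cutoff. Stabilization in both means independent, whereas stabilization only under blockade means inhibited. Support the assignment by titrating properdin on your beads alongside functionally typed references.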